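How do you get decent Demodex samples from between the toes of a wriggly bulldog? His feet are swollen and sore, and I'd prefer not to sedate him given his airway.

Use hair plucks, backed up with tape preparations. Both are usually tolerated awake and hurt much less than scraping a swollen foot.

1. Let him stand or sit in a cool room, with a helper steadying his chest and offering treats. Avoid muzzles and neck restraint, and stop if his breathing gets noisier.
2. Grip a few hairs near the skin with haemostats and pull in the direction of growth. Collect 50 to 100 in total from the edges of lesions on several feet.
3. Line up the roots in liquid paraffin and add a coverslip.
4. For bald patches, apply clear tape, squeeze the skin beneath for a few seconds if he allows, and stick the tape on a slide.
5. Put any pus into oil too, as it can be full of mites. Stain a separate smear for bacteria and yeast.
6. Scan with the 4x and 10x objectives, lowering the condenser for contrast.

Several mites, or any eggs or juveniles, support demodicosis, while a lone adult warrants resampling. If he is too sore, give pain relief and retry in a few days.

Negative samples don't exclude mites in thickened feet. An eight to twelve week isoxazoline trial is then reasonable, with caution if he has had seizures. Keep biopsy for feet that don't respond, under anaesthesia with intubation.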